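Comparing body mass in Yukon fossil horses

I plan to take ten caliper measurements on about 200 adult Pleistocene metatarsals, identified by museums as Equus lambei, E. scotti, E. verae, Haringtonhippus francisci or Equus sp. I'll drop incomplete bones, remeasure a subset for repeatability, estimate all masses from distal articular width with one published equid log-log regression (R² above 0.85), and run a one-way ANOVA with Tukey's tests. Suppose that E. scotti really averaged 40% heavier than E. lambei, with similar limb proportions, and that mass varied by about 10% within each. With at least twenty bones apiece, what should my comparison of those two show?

I start with what the living horse put into this bone. Its weight rose and fell with seasons, pregnancy and perhaps a final hard winter, but its distal articular width was essentially fixed at maturity. I am therefore reading the frame built to carry its usual weight. Death and burial should change that little, and abrasion on a complete bone would have to remove millimetres, mostly from one species, to matter.

Could the chosen regression create or hide the difference? Both species go through the same equation, so its intercept cancels in their ratio, and similar limb proportions mean that width should represent mass similarly in both. The slope matters somewhat. If mass scales roughly with width cubed, 40% more mass means about 12% more width. Applying a slope of 2.5 or 3.5 would give a difference of roughly 32% or 48%, which changes the estimate without threatening its direction.

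Could individual scatter bury it? The difference in natural log mass is about 0.34. Even if imperfect prediction and caliper error raise the spread within species from 10% to roughly 15%, twenty bones each give a standard error near 0.05. That leaves about seven standard errors of separation, comfortably beyond Tukey's threshold for five groups.

I expect the comparison to show E. scotti clearly and significantly heavier, by roughly 40%, with perhaps ten to fifteen percentage points of uncertainty either way. I would analyse log mass and trust the ratio more than the absolute kilograms.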